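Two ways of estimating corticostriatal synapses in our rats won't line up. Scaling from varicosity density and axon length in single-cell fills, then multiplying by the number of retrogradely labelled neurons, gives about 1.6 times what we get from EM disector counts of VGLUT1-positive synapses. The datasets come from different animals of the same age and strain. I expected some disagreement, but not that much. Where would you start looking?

I'd start with the fills, since three multiplied estimates need only a 17% bias each to give 1.6. Check these in order:

1. Fills may favour large arbors. Match their intratelencephalic and pyramidal tract proportions to the retrograde population, and count only intrastriatal axon.
2. Some varicosities lack synapses. Serial EM through 50 to 100 gives a correction factor.
3. Shrinkage or reference volumes may differ. A 15% linear mismatch alone gives 1.6 in density, so compare totals over identical territory.
4. Weak VGLUT1 labelling misses terminals. Check whether the labelled fraction of asymmetric synapses falls with depth.

Before cutting more tissue, check the volumes and bootstrap both estimates by animal, as the ratio's interval may include one. If the gap survives, apply both methods in the same rats.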